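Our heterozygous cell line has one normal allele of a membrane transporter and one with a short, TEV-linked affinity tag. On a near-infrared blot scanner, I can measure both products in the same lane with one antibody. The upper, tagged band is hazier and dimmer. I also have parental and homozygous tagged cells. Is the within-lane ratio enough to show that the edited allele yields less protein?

No. Sharing a lane controls loading, but a small tag can smear a band and weaken detection, whichever scanner you use. Cleavage would merge your two bands, so compare the homozygous and parental cells. Incubate undenatured lysates of each with and without TEV, verify complete tag removal, and blot them together for the transporter itself. Estimate abundance from the cleaved samples, dividing mean normalized knock-in signal by the parental mean across independent cultures. A deficit that disappears was an artifact. How often this happens is unknown, so check by staining permeabilized cells too.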